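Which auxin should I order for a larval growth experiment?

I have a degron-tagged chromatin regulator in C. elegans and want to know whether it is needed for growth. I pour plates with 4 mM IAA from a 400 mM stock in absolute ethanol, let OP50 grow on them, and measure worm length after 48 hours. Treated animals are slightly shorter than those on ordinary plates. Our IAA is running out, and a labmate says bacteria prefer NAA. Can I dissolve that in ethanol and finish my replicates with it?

Your bacteria have to grow on 4 mM free acid plus 1% ethanol (100% × 4/400), while the control bacteria face neither. Slightly short worms could simply be underfed. NAA in ethanol is unlikely to fix this, because both free acids tend to give poorer lawns at that dose than the potassium salt, K-NAA, dissolved in water. The evidence is limited and does not separate solvent from acid form, so compare identically seeded lawns yourself.

Order K-NAA and more IAA. Make 250 mM K-NAA in water and add 4 mL per liter of agar at about 50°C for 1 mM. Pilot both auxins on body length at that dose, going higher only if your protein persists. Pair K-NAA with plain plates and IAA with matched ethanol, which is 0.25% at 1 mM from your stock. Put untagged worms on every plate type, and supply equal amounts of concentrated bacteria if lawns differ.

Keep both auxins in the pilot. They can give different phenotypes, neither is reliably better, and your effect is weak.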